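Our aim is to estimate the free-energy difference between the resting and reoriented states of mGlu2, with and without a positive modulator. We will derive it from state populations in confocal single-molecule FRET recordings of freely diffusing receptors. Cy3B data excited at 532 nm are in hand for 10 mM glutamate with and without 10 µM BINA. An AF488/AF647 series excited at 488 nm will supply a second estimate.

The AF488 series will use 1 µM BINA. At 488 nm, 10 µM adds fluorescent background that can hide bursts and distort the populations entering ΔG = −RT ln(active/resting). With saturating glutamate, 1 µM should preserve both distinguishable bursts and full reorientation. Because the background evidence is qualitative and comes from one setup, we will first record protein-free blanks with and without BINA. We will also confirm equal active fractions at both doses on the Cy3B reorientation sensor. Free energies will be calculated after subtracting each condition's background and reported with their doses.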